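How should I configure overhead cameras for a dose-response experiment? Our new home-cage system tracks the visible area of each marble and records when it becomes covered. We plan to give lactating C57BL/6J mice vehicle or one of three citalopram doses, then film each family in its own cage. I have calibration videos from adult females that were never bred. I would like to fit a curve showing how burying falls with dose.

Film each mother alone, with her litter kept warm in a different room where she cannot hear its ultrasonic calls. With pups present, expect roughly one of 20 marbles to be buried even under vehicle. Your curve would start at the bottom and stay flat, however precise the camera. Filming the family in a fresh cage would leave the same problem.

Standardize first, say to six pups per litter and testing on postpartum day 10. Mount the camera over a cage containing 5 cm of sawdust, let the lone dam acclimate for 30 minutes, and set out 20 marbles. Have the software count those at least two-thirds hidden at 20 minutes, and verify some frames by eye. Every dam should spend equally long away from her pups.

Before dosing, record untreated mothers with and without litters. Subtract the pups-present mean from the separated mean to estimate your curve's vertical range. Choose a plausible decrease within that range, then use about 16 × (SD / decrease)² animals per group for 80% power in one pairwise comparison. This also checks a pattern whose support comes from just one laboratory.

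Use your existing videos only to tune marble detection. Unbred females are a poor guide to either baseline or dose. Citalopram at 5 mg/kg/day intraperitoneally for five days, finishing 30 minutes before the test, can leave them unchanged yet take separated dams nearly to the floor. Include lower doses if you want to see the slope.

Comparing sensitivity across reproductive states requires nulliparous groups and a state-by-drug interaction test. Mothers whose pups were removed at birth add a pregnancy control, though they lack both lactation and pup contact.

Finally, verify substantial burying under vehicle, and assess sedation with rotarod and tracked movement within each state. Label the curve as burying during pup separation. If your system requires intact families, measure something else.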